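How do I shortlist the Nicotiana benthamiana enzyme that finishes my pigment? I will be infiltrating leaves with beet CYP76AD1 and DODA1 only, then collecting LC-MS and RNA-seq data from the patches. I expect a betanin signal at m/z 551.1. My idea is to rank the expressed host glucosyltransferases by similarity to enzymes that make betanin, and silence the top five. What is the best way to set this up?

Identify the pigment by retention time against betanin and gomphrenin I standards before you rank any genes. The modest amount of betacyanin in your setup is mainly gomphrenin I, the 6-O-glucoside of betanidin. Betanin, the 5-O-glucoside, reaches trace levels at best. They share m/z 551.1 and a 538 nm maximum, so you could spend months trying to explain the wrong product.

Run your extract and the standards on RP18 at 0.6 ml/min, going from 2 to 22% acetonitrile in 0.1% formic acid in 20 minutes. Include tissue co-expressing Db5GT, which does make betanin. Your peak should separate from that control's peak. If it doesn't, check that the standards resolve.

A host enzyme probably adds the glucose at position 6. It might be a flavonol glucosyltransferase that accepts betanidin, or an enzyme that acts earlier on cyclo-DOPA. Keep both kinds of candidate on your shortlist, and score the silencing experiments by the peak that matches gomphrenin I.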